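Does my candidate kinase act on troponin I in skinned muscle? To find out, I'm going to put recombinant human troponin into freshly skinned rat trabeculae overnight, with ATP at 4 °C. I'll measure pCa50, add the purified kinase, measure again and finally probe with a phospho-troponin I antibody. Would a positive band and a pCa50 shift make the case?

Your band will combine phosphate added by the candidate with phosphate already there, and there will be plenty already there. This exchange only halves troponin I phosphorylation, to about 0.9 mol Pi/mol. An inactive candidate could therefore appear positive, while an active one could have less room to shift pCa50.

Use a Phos-tag troponin I blot to compare your stock protein with tissue before exchange, after exchange and after a kinase-free mock run. Phosphate per molecule is (1P + 2 × 2P)/(0P + 1P + 2P). Human 1P overlaps rat 0P, so you'll get an estimate that needs the exchanged fraction, which you can read from the two species' troponin T bands.

If phosphate persists, treat the mounted, exchanged trabecula right before measuring. Wash three times in rigor buffer and three times with 1 mM MnCl₂ substituted for EGTA. Incubate in the latter with lambda phosphatase (3,000 units/mL, room temperature, one hour), then wash three times for ten minutes in relaxing solution.

Judge the shift against each trabecula's own dephosphorylated curve, and blot treated trabeculae incubated with and without your candidate.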